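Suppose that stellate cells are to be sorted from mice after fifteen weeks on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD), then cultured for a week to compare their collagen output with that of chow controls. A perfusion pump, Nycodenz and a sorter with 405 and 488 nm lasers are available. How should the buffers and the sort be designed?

The starting material is an organ altered by months of disease, whereas standard methods take a healthy one for granted. They assume that microbes can enter only from outside and that the wanted cells look as they usually do. Disease can overturn both assumptions before the first incision, so no care at the bench restores them.

Here, diet preparations can be contaminated without exception while identically handled controls stay clean, probably because bacteria have moved from gut to liver. The experiment would lose its entire disease group. These livers also yield fragile, enlarged cells with abundant droplets that fluoresce green. They appear to be stellate cells, and anyone equating fibrosis with droplet loss might discard them.

Antibiotics therefore belong in every solution after the initial EGTA perfusion. Make up the digestion, wash, gradient, staining and sorting buffers with penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL. Maintain antibiotics in culture and give controls the same treatment, since effects over a week are unknown. Collect the green cells separately, gating against chow and using a 100 µm nozzle at 25 psi, and stain for desmin, CD45 and F4/80 to check for macrophages. Start with one mouse per diet and a buffer-only well, and examine all three cultures daily for bacteria.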